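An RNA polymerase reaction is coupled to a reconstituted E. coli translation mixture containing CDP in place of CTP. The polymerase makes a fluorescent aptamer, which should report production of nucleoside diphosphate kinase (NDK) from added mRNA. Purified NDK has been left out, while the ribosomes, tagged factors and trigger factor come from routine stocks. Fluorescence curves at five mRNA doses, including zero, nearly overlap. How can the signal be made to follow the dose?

The enzyme making CTP has two sources:

Total NDK = translated NDK + Σ(cᵢ × fᵢ).

Here cᵢ is each component's concentration and fᵢ is its molar fraction of host NDK. With c = 1 µM and f = 0.001, one stock contributes 1 nM. If the sum already supplies enough CTP, translation adds little signal, and subtracting the zero-dose curve cannot restore sensitivity.

Each term shrinks by lowering either c or f. For trigger factor, f can remain high despite stringent repurification. It is dispensable for translation, so set c to zero by omitting it.

Essential components require lowering f. Give tagged proteins two successive affinity purifications, starting with high-salt, nonionic detergent washes. Wash ribosomes twice with 0.33 M KCl and 1% Triton X-100, then return them to low salt.

Check each term by measuring ATP formed from ADP and CTP, with a control lacking CTP for myokinase. Cleaning can also shrink the translated term, so check yield and repeat the dose series. The approach rests on one laboratory's preparations, so verify it with yours.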